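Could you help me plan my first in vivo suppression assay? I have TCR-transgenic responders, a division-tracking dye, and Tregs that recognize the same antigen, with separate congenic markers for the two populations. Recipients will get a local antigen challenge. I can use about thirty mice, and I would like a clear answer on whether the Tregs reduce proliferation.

Divide the mice between responders alone and responders plus Tregs, and take five from each arm on days 3, 4 and 5. Spreading them out matters because these Tregs appear to slow exit from the draining node too. A lone harvest might show more numerous, more divided responders even when suppression is real.

Each day, obtain absolute responder counts and dye profiles from that node, the spleen and the challenged tissue. Read accumulation in the node alone as possible retention. Conclude that proliferation fell when dilution and counts drop across sites without additional death.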